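When does a correction make a measurement worse? On Western blots, the phosphorylated form of the enzyme AKT is commonly divided by total AKT. Long treatment with certain inhibitors can lower the total, for unknown reasons. If it halves, the ratio doubles without any gain in the phosphorylated form.

In voltage-based protein sensors, the reading from a supposedly inert electrode is subtracted. Yet its potential can climb after contact with proteins, even ones that rinse away. This unexplained shift exaggerates a falling signal and conceals a rising one.

The mechanisms need not be related. In each case, something happens to the reference, and the arithmetic credits it to the target.

**Worked case**

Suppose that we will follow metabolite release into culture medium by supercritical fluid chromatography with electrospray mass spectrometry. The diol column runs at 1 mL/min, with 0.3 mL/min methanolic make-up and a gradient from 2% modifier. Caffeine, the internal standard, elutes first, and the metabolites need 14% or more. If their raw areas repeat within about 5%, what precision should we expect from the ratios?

Here too the reference can move alone, since it is detected in a different solvent mixture. Caffeine corresponds to total AKT or the control electrode, and its disturbance comes from eluting in mostly CO2. There its area can vary by roughly 15%, probably because the spray pulses. Make-up flow does not ensure a steady area, and stable retention does not demonstrate one.

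Independent relative errors add in quadrature, so the ratios could scatter by √(5² + 15²), or about 16%, obscuring gradual release. Unlike the blot's error, this has no consistent direction, so the remedy is to steady the measurement.

Begin the gradient a few points below the first analyte's requirement, here at 10%. The size of the benefit is not established, so compare six injections of spiked medium at each start, examining raw areas as well as ratios. Check that early metabolites remain resolved. If caffeine merges with the solvent front, or the ratios remain noisier than the raw analyte areas, use a standard that elutes among the metabolites.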